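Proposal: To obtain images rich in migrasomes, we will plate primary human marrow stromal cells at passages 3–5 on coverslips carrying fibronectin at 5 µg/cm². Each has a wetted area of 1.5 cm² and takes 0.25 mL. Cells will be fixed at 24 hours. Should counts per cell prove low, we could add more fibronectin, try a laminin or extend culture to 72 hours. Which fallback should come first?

Review: All three fallbacks keep the premise of the original plan, offering either more encouragement for one process or more time for it. When a first attempt and its backups share a premise, they can all disappoint together, particularly if the desired result is also reachable by a path that none of them considers.

The premise here is that migrasomes come from travel across a matrix. Stromal cells also produce them while stationary, as their borders retreat. More fibronectin is unlikely to recruit more cells to form fibres, and by 72 hours on it fewer migrasomes remain with each cell while more lie detached. You could exhaust the list and wrongly decide that your cells are poor producers.

I would try poly-L-lysine first, and indeed include it from the outset. At 24 hours it gives more migrasomes per cell than fibronectin or several laminins. The evidence is slender, and firmer anchoring is only the probable explanation. Apply 0.25 mL at 30 µg/mL for 5 µg/cm², keep your fixation time, and inspect every side of each cell. Score over 50 cells per coating in three independent experiments, and retain the coating whose median is reliably higher.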